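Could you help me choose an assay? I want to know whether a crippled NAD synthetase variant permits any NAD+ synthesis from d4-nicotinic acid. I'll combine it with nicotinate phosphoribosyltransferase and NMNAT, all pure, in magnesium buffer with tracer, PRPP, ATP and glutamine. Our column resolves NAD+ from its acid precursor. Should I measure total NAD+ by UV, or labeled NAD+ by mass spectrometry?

The acid precursor lies just one mass unit from NAD+, but your column removes that worry.

Counting label does require the product to retain the ring, and such conditions mislead when real activity can fail them. Yeast with a correctly repaired nutritional gene sometimes fail to grow on the scoring plate, though nobody knows why. Similarly, dosed mice lacking the synthetase gain unlabeled NAD+, probably because BST1 swaps nicotinamide into nicotinic acid riboside.

That takes an exchange enzyme and a supply of unlabeled rings, and your tube has neither. Every NAD+ molecule must get its ring from the tracer. Choose mass spectrometry, whose sensitivity suits a feeble enzyme, and read labeled NAD+ against a standard curve as the amount synthesised.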